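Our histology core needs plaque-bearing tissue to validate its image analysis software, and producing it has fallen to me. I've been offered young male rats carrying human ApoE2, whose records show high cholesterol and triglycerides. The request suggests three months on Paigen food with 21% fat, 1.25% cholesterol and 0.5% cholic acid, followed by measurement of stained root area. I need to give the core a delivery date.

Having an ApoE gene won't protect these animals, because ApoE2 also clears lipoproteins badly. Food that normal rats handle for months can kill all knockouts in two weeks, seemingly by flooding their lungs. ApoE2 rats can succumb about as fast, apparently from fat emboli. I might find them dead before the scales showed anything.

I'll first ask whether tissue from chow-fed animals would serve. Failing that, my date must allow at least four extra weeks to test a leaner, cholate-free recipe in a few ApoE2 rats. ApoE3 or ApoE4 stand-ins would falsely reassure me. The evidence is limited and inconsistent between labs, which is another reason to check this particular line.

My calendar needs two daily rounds for breathing and activity, plus lipid panels at the start, around day five and weekly. Relentlessly rising lipids mean returning to chow, and labored breaths mean euthanasia. I'll dissect any casualty straight away and stain frozen tissue with Oil Red O. Emboli or edema would eliminate the recipe. If it passes, the rounds continue until harvest.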